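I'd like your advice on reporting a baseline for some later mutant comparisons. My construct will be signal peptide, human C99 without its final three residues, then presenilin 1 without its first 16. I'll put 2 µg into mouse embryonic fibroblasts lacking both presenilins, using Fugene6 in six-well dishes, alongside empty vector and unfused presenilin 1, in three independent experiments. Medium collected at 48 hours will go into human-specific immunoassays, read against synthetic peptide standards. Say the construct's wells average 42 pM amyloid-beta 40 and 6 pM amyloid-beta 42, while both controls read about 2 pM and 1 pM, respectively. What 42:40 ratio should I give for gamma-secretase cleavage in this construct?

Consider what the fusion goes through after the DNA enters a cell. Over the first several hours it is translated, loses its signal peptide and enters the ER membrane. The fibroblast has no presenilin of its own, but it does make nicastrin, Aph-1 and Pen-2, so the fusion can assemble an active complex and cleave C99. Any gamma-secretase activity in those wells therefore comes from your construct. The cells keep growing and secreting, and although they may be crowded by 48 hours, the medium records the whole period of production.

Once released, a peptide spends hours in warm medium, where it could be degraded, taken up or stuck to plastic, and amyloid-beta 42 is the stickier of the two. Only unequal losses would shift the ratio. At picomolar concentrations aggregation is unlikely, and serum proteins, if present, limit adsorption. A modest difference in recovery is possible, but it should be shared by mutants handled in the same way, so it doesn't undermine the baseline.

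The other question is whether your controls represent the right background. Cells given unfused presenilin regain gamma-secretase, but they have only mouse APP to cut, and your assays are human-specific. Their agreement with empty vector shows that mouse peptide adds little, so the 2 pM and 1 pM readings are assay background and should be subtracted. This matters most for amyloid-beta 42, where an error of 0.5 pM in the blank would move the ratio by about 10%.

I would report a 42:40 ratio of about 0.125, from (6 − 1)/(42 − 2), rather than the uncorrected 0.14. Calculate it within each experiment using that experiment's controls, and describe it as the background-corrected ratio of secreted peptides at 48 hours. That is a sound baseline for your mutants.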